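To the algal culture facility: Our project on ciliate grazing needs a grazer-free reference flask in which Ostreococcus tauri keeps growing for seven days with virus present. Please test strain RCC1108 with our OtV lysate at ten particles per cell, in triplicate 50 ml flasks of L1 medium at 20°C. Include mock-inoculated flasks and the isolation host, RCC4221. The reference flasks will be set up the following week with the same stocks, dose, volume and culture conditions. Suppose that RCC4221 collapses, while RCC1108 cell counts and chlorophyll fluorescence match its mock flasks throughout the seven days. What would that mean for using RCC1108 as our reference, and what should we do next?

The easiest thing to take on trust here is that an unaffected culture has really met an effective virus challenge. A dead lysate would make any strain look resistant, but the collapse of RCC4221 beside its own mock flasks answers that objection. Ten particles per cell may amount to considerably fewer infectious units, yet a fully susceptible population would amplify the virus over several rounds within a week and reveal itself.

The best case against RCC1108 is that it is infected after all. Ostreococcus populations can contain both susceptible and resistant cells, and some keep growing while releasing virus. Mass lysis followed by resistant regrowth would leave a dip or lag, however, and the counts match throughout. Minor lysis or chronic production could escape notice, as could a failure of the virus to attach. These differences would matter to a claim about the mechanism of resistance. They do not undermine a flask whose job is to keep growing with virus added.

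Nor do I see much room for a measurement artifact. Fluorescence alone can mislead about abundance, but cell counts corroborate it, and a collapse would be obvious in triplicate flasks. The comparison would be empty if the mocks themselves failed to grow, but L1 at 20°C is ordinary for this alga and the growth curves will show that directly.

That leaves transfer from test to use. Resistance can depend on the virus isolate, dose and host physiology, and a late crash could fall outside the observation period. Here the stocks, dose, volume, conditions and duration are all the same. One further week gives little opportunity for the strain or a normally stored lysate to change materially, so the test is effectively a rehearsal of the reference itself.

That result would make RCC1108 a suitable reference for this lysate over seven days under these conditions, and I would be confident of it repeating. Set up the reference flasks the following week as planned, with no further testing.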